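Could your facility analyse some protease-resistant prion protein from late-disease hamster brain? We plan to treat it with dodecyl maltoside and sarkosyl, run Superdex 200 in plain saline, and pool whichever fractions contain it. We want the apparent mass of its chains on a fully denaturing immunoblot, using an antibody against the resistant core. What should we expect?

Losing the epitope to digestion isn't a concern, since your antibody binds the core. I did pause over sticky material leaving its detergent behind on a column, as retention can make big things seem little. Late-disease prion multimers can elute beside BSA, probably freed from the matrix by micelles that can also dominate light scattering. Labs' results vary, and early-infection particles may be small, so you would need to check any claim about particle size by sedimentation.

That error matters only when size is inferred from the column run, however. You are collecting the protein wherever it appears, and denaturation takes the assemblies apart before we measure anything.

Go ahead as planned. We'll heat the pool in SDS sample buffer, run it beside our usual markers and blot it. Expect three bands between roughly 19 and 30 kDa, representing chains with no, one or two attached glycans.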